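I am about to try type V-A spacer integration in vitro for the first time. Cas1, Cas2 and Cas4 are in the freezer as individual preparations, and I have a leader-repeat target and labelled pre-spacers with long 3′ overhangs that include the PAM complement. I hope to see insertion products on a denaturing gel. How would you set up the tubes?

Hold back Cas1 until Cas4 has done its trimming. In type V-A, Cas1 can silence this nuclease, so adding everything together is likely to give you no product band. Leave the pre-spacer with around 5 µM Cas4 in DTT-containing magnesium buffer at 18 °C for half an hour. Follow with Cas1, Cas2 and target for another half hour at 30 °C. Alternatively, use all three as a co-expressed, co-purified complex. The evidence covers just one system, and some Cas4 proteins need Cas1, so try a simultaneous tube as well.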